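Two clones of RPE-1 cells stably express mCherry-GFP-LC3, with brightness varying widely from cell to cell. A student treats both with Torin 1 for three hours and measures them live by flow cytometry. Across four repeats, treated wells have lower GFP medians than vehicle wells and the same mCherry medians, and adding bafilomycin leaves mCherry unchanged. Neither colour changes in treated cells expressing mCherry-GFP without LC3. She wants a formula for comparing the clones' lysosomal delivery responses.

The unchanged mCherry medians determine which formula is suitable. Let a cell contain an amount T of reporter, with a fraction q in acidic compartments. Since acid quenches GFP but spares mCherry, the background-subtracted signals are approximately

G = aT(1 − q) and M = bT,

where a and b are detection constants. Division gives

G/M = (a/b)(1 − q).

T has disappeared. This causes trouble when treatment accelerates reporter degradation, because the fall in T is then part of the response being sought. In that case, each channel needs separate scoring against a control without LC3.

Here, constant M shows that treatment has not measurably changed T, and the control line shows no nonspecific shift. Cancelling T simply removes differences in expression.

The student should therefore use the usual per-cell ratio. For each clone, she calculates

D = 1 − median(G/M, treated) / median(G/M, vehicle).

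A larger D indicates a stronger delivery response, although it does not establish degradation. Laboratories differ on how long mCherry stays constant, so she should inspect that channel again before extending the exposure.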